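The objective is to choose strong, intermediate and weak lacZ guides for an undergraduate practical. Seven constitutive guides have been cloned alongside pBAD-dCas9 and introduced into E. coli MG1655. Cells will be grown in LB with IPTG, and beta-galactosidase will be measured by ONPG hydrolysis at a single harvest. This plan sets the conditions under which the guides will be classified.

Classification will rest on cultures given no arabinose. Because lacZ is catabolite-sensitive, 0.2% arabinose could shrink the signal and blur the classes despite matched controls, whereas background dCas9 expression may already repress strongly. Knockdown near a hundredfold is possible for gusA, but transfer to lacZ needs checking. A pilot will therefore compare likely strong guides against no-guide cells with and without IPTG. We will calculate induced control Miller units divided by guide units. Only uniformly poor knockdown will justify titrating arabinose from very low levels that spare control activity.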